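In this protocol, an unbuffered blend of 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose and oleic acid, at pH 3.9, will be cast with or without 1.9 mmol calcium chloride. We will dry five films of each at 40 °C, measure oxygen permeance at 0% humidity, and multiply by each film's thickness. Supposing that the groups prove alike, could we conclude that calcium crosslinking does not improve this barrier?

Uneven casting is the first thing a reviewer would query, but you already correct for thickness.

The difficulty is that one treatment changes two things, supplying a linker while also altering acidity. If greater acidity removes the sites that the linker needs, the treatment partly defeats itself, and a null result says little about what linking could achieve.

Calcium chloride will move your blend to about pH 3.5, cutting pectin's ionization from roughly 70% to 50%. You could therefore underestimate calcium, and your conclusion would apply only to that salt.

Acetate and propionate instead lift the pH to 4.4–4.8 and can yield lower oxygen permeance from the same calcium dose, probably by allowing more bridges. Since laboratories have not all found this, check it directly.

1. Add a third group containing 354 mg anhydrous calcium propionate, equimolar with the chloride.
2. Mix and dry all groups identically, recording each cooled casting pH.
3. Compare the thickness-corrected values. If propionate beats chloride, use it, and report an effect of the salt without claiming to have proved that pH caused it.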